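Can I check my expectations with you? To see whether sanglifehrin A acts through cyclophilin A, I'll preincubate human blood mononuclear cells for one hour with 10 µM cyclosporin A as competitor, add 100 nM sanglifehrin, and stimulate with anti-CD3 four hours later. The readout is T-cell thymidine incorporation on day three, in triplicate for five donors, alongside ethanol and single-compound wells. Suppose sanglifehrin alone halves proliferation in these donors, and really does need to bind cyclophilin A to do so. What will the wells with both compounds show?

Your competition logic is reasonable as far as binding goes: a hundredfold excess of cyclosporin should take up much of the cyclophilin A, although sanglifehrin's tighter binding may make displacement incomplete. The difficulty is what cyclosporin does once bound. Its complex with cyclophilin A inhibits calcineurin, preventing the NFAT activation and IL-2 production on which anti-CD3-driven proliferation depends.

To hide a rescue, cyclosporin would only need to suppress proliferation about as much as sanglifehrin does. It typically halves this response at roughly tens of nanomolar, so 10 µM is far beyond that and should nearly abolish it. Lowering the dose won't help, because calcineurin is inhibited when only a small fraction of cyclophilin is occupied, well before useful competition begins. Ethanol is a minor concern by comparison, provided it is matched and around 0.1%.

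The wells with both compounds will therefore show thymidine incorporation near unstimulated background, well below sanglifehrin alone and about the same as cyclosporin alone. You would see that whether or not sanglifehrin needs cyclophilin A. Your single-compound wells will expose the problem, but normalising to them cannot recover an answer from background counts.

Use a cyclophilin-binding analogue that spares calcineurin, such as NIM811 or alisporivir, titrated to a dose that leaves proliferation intact. Your hypothesis then predicts recovery towards the analogue-only level, or a rightward shift in the sanglifehrin dose response. Since these analogues also bind other cyclophilins, knocking out PPIA would establish that cyclophilin A specifically is required.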